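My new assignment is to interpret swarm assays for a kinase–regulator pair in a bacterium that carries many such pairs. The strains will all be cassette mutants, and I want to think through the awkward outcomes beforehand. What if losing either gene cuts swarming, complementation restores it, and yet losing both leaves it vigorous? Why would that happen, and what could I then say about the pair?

That outcome is known for BprRS in Burkholderia, so I shouldn't dismiss it, though I can't predict it for my pair. It involves no contradiction. Either single can retain a protein without its partner, and rescue fixes that while also restoring function. Rescue therefore never proved a requirement.

I know less about why the singles would suffer. The lone protein might interfere with another system, or the cassette might alter nearby gene expression.

I would first run two independent doubles against both singles and the parent, reading before the plates saturate. I would need the double's confidence interval to rule out a defect size fixed in advance. Before blaming a lone protein, I would put each gene back into the double separately and see whether swarming drops. If I suspected the cassettes, I would try unmarked in-frame deletions first.

Provided the double holds up as normal, I will call the pair dispensable under those conditions, even with the mechanism unresolved.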